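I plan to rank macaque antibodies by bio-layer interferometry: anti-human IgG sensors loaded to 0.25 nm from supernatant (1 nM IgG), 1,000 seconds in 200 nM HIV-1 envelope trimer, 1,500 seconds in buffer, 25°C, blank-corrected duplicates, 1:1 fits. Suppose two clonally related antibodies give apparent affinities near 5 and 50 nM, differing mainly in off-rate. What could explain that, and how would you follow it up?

With a trimer in solution and IgG on the sensor, one trimer can bridge neighbouring antibodies and dissociate artificially slowly. Your loading of 0.25 nm is low, however, which is the usual way to limit bridging. Related antibodies also probably share an epitope and binding geometry, and you are loading them equally. Residual avidity could affect the absolute values and exact ratio, but is unlikely to create a tenfold difference between otherwise equivalent binders. I would trust the ranking and keep calling the affinities apparent.

The likeliest explanation is that somatic mutations have made one complex more stable. They might improve packing, add a hydrogen bond or salt bridge, improve a glycan contact, or stabilise the bound conformation of a CDR loop. Tenfold corresponds to only about 1.4 kcal/mol at 25°C, so a single substitution could suffice, including one in the framework.

I would first repeat the measurement with purified antibodies and a trimer dilution series, fitting globally. For an illustrative on-rate of 10⁴ M⁻¹ s⁻¹, your antibodies would lose roughly 7% and 53% of their signal over 1,500 seconds. That is easily distinguished, though a longer dissociation would define the slower rate better. Running Fabs against immobilised trimer would provide monovalent constants.

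Next, align both sequences with their inferred germline ancestor and swap heavy and light chains to locate the effect. Make reciprocal substitutions at the candidate positions, looking for changes that slow dissociation of the weaker antibody and accelerate it when reversed in the stronger one. Competition and envelope mutants can confirm the shared epitope. Finally, test both against the matching pseudovirus to learn whether longer-lived binding improves neutralisation.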